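Could one flaw fool all your checks? A network for measuring dye mixtures can be trained and validated on summed pure-dye signals, and still fail on real samples. It probably exploits fine spectral details that both artificial sets contain and real mixtures don't preserve.

A drug milled with a carrier can look properly incorporated by thermal, diffraction and infrared analysis when much has disappeared, probably through impact heat and shear. None of these assays content. In both cases, reassurance comes from checks with a common gap.

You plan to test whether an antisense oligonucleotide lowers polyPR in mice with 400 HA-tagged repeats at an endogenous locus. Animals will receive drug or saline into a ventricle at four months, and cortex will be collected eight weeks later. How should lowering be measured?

Tag and repeat staining would have their own common gap, since both need accessible epitope after fixation. Their joint silence could pass for clearance. Even untreated, long polyPR can be unstainable with both, in contrast to similarly tagged polyGR and short, overexpressed polyPR. Use measurements that bypass sections:

1. Collect unfixed cortex from both groups and wild types.
2. Quantify transcript with primers across an upstream exon junction and in the tag.
3. Sonicate in RIPA buffer with 2% SDS, and spin at 13,000g for 20 minutes at room temperature.
4. Run a polyPR sandwich immunoassay on the supernatant, confirming that saline controls exceed wild type before calculating any reduction.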